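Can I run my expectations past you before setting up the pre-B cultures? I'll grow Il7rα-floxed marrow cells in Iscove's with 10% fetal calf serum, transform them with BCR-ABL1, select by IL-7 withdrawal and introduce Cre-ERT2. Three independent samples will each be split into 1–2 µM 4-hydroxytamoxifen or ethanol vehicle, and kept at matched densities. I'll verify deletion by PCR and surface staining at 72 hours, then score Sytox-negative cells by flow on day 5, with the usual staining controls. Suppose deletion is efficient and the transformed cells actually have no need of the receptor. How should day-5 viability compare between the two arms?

Your arms differ in drug exposure and Cre activity as well as in the receptor, so both deserve a look. Direct killing by 4-hydroxytamoxifen generally needs concentrations of several to ten micromolar or more, and 10% serum binds much of the drug. At 1–2 µM it is unlikely to cause enough death to resemble receptor dependence.

Activated Cre is the more credible source of a small difference, because it can damage DNA at cryptic sites in dividing cells. This depends on expression and exposure time, and ethanol does not control for it. Mimicking dependence would require substantial, sustained killing, which is possible with high expression but is not my default expectation. Using 1 µM and washing it out once deletion is complete would limit this.

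If the receptor is dispensable, expect high and broadly similar Sytox-negative fractions on day 5, perhaps slightly lower with 4-hydroxytamoxifen. BCR-ABL1 supplies the survival signals, including STAT5 activation, and your cells have already been selected to grow without IL-7. Should you see a marked drop, treat non-floxed Cre-ERT2 cells the same way before attributing it to receptor loss.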